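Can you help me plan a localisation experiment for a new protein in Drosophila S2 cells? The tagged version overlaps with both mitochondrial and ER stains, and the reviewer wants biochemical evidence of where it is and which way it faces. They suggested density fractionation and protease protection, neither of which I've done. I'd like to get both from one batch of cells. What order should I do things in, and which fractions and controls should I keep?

Make one gentle homogenate and split it, running protease protection immediately while the gradient spins. Leave the gradient half undigested, because protease can remove an exposed tag and may make mitochondria band denser, probably by releasing attached light membranes. Keep everything cold and unfrozen, since protection depends on intact membranes.

Dounce about 5 × 10⁸ cells in 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EGTA until roughly 70% are broken. Use low expression, as excess protein can mislocalise. Clear twice at 800 g for 5 minutes, save some input, and divide the supernatant, adding protease inhibitors only to the gradient half.

Load that half onto 10 to 30% iodixanol and spin at 100,000 g for 3 hours in a swinging bucket. Keep all of about twelve fractions and the pellet. Blot equal volumes for your tag, ATP5A (mitochondria), Calnexin 99A (ER) and tubulin (cytosol).

Spin the other half at 10,000 g for 10 minutes for crude mitochondria, then spin the supernatant at 100,000 g for 45 minutes for microsomes. Gently resuspend both and prepare 30 to 50 µg portions:

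- Leave one untreated as the reference.
- Give one 50 µg/ml proteinase K to digest exposed domains.
- Give one protease plus 1% Triton X-100 to confirm that the protein is digestible.
- For mitochondria, also digest after swelling in 10 mM HEPES, which opens the outer membrane.

After 20 minutes on ice, stop with 2 mM PMSF, TCA precipitate and heat promptly in sample buffer. Include controls for the mitochondrial surface (Tom20 or Marf), intermembrane space (Opa1), matrix (ATP5A) and ER lumen (BiP).

A tag lost from intact organelles faces the cytosol. Loss after swelling indicates the intermembrane space, while loss only with detergent indicates the matrix or ER lumen. This locates only the tagged end, so look for protected fragments and ideally test the opposite tag too.

Pilot the gradient on untransfected cells to confirm that the markers separate. If your protein then follows both, consider dual localisation or contact sites, and separate mitochondria from their associated ER on 30% Percoll.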